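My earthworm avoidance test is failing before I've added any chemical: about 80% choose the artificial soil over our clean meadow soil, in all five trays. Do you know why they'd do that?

Most likely it's a real soil preference. Assuming you're using Eisenia, these compost worms often favour loose, peaty artificial soil over perfectly clean mineral soil. I'd consider the causes in this order:

1. The meadow soil has less organic matter or a denser texture. Sieve it to 2 mm and fill loosely, though some preference will probably remain.
2. It is effectively drier or wetter. Fine pores hold water tightly, so the usual 40 to 60% of water holding capacity suits artificial soil but can leave natural soil too dry. Try the meadow soil near 70% (75% if fine-textured). The right percentage varies, so ideally use a tensiometer to match the artificial soil's suction, roughly 40 hPa (pF 1.6).
3. Its pH or salinity is less suitable. Measure pH and conductivity in both, and match the artificial soil's pH to the meadow soil's.
4. Light or warmth is uneven, if the artificial soil always faced the same way. Alternate the tray orientation.

To separate these, run five trays with meadow soil on both sides and five with the two soils matched for suction and pH, using ten worms each for 48 hours. The same-soil trays should average within 40:60. If they do and the preference persists in the others, organic matter or texture is the likely reason.

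For the chemical test, compare spiked meadow soil with the same soil unspiked, which removes the preference altogether. If worms won't burrow into it, use artificial soil or LUFA 2.2 on both sides.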